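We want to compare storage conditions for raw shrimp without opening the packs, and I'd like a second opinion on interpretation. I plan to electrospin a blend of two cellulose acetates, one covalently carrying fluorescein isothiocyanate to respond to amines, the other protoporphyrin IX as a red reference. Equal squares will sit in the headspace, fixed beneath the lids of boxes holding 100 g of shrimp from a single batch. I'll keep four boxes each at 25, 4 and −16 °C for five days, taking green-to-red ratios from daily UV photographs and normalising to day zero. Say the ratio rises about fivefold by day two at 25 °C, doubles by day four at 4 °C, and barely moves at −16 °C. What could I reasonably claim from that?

Spoiling shrimp release ammonia and other volatile amines, which deprotonate fluorescein and strengthen its green emission while the porphyrin changes little. If the resulting ranking proved wrong despite agreeing boxes and sound day-zero readings, the cause would have to be something that develops during storage and differs with temperature.

Moisture is the first candidate, since water uptake can alter fluorescein's surroundings and normalising to a dry square would not remove that. However, the headspaces at 25 and 4 °C both approach saturation, and thin fibres should equilibrate within hours. Humidity should therefore give an early, broadly similar step in both. To explain these results, it would have to produce a fivefold change in one and a doubling over four days in the other. That is unlikely, whereas those times fit shrimp spoilage well. A square over plain water at each temperature would measure any small offset.

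Fading of the red reference could also raise the ratio. It would take an 80% loss to give a fivefold rise, which is implausible from brief daily photographs. The frozen squares receive the same UV exposure and barely change, and covalent attachment prevents the dyes from washing out in condensation.

The reasonable claim is that the membranes detected, without opening the packs, a build-up of volatile bases consistent with rapid spoilage at 25 °C, slower spoilage at 4 °C, and little or none detectable at −16 °C over five days in this batch. The fold changes are not proportional measures of amine in the flesh, particularly as cold also lowers volatility, and they do not establish safety to eat. A freshness cut-off would need calibration against total volatile basic nitrogen or microbial counts, but the ranking of storage conditions stands.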